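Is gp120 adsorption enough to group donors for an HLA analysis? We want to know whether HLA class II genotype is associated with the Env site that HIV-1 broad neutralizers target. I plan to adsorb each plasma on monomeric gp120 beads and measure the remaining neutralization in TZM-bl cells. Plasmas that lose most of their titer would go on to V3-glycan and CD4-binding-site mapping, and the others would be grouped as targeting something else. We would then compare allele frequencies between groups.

That design can put V3-glycan donors in your comparison group. Some broad plasmas that depend on the N332 supersite keep most of their titer after gp120 adsorption, even when ELISA shows that the binding antibodies are gone. Misfiling those donors could dilute or distort an HLA association.

Assign N332 status directly. One workable way is to titrate every plasma against single and double N332-supersite glycan knockout pseudoviruses and their matched wild types. Divide wild-type ID50 by knockout ID50, and call dependence when the ratio exceeds 2 in more than three virus backgrounds, ideally from different subtypes. Map the apex, gp120-gp41 interface and membrane-proximal external region alongside your CD4-binding-site work, and allow an unmapped category.

Labs differ in how well gp120 depletes these plasmas, so tabulate adsorption against knockout status to see what happens in your cohort. For the allele comparison, define the N332 group from the knockout results, and include those donors however little titer the beads removed.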